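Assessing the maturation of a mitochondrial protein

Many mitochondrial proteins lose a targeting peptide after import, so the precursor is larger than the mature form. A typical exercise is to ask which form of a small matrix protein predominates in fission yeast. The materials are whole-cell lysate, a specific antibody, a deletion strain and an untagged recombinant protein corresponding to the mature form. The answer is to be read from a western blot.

It is tempting to label any band above the recombinant protein as precursor. However, the lanes also differ in everything that accompanies the protein. In E. coli, whole-cell lysate makes the small subunit CfaB run above its purified counterpart. Whether yeast lysate does this to a matrix protein is an open question, and one additional lane controls for it.

Prepare lysate from the deletion strain in the same buffer and at the same cell density as the test sample. Add recombinant protein to one portion, starting with 500 ng per lane, and leave another portion untouched to show background bands. Prepare the same amount of recombinant protein in buffer alone. Dilute all samples 1:1 with 2x Laemmli buffer and run equal volumes side by side.

Any gap between the two standards shows the contribution of the lysate. A retained targeting peptide adds real mass, so precursor should lie above even the mixed standard. Assign mature size to the band that aligns with the mixture, and investigate incomplete processing only for a band above it.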